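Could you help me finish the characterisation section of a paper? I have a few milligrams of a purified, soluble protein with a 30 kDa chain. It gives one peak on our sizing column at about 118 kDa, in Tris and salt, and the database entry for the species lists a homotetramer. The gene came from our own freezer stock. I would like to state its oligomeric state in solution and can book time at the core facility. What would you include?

I would hold off on "tetramer." Your column ranks molecules by hydrodynamic size, with a mass uncertainty of around 25% from calibration alone. Elongated particles read high, while compact or dissociating ones read low, so six chains can masquerade as four. The database may also describe a slightly different protein.

Start at your own bench. Sequence the construct and compare it with the deposited protein, paying most attention to cysteines. Then run reducing and non-reducing SDS gels. A dimer band that disappears on reduction points to a disulfide, and such dimers can assemble further. In that case, take samples with and without DTT to the facility, or make a variant without that cysteine. Nobody can say in advance whether your protein is affected, and a disulfide in the tube need not exist in the cell.

Spend most of your booking on direct masses. Exchange some protein into ammonium acetate for native mass spectrometry at about 0.2, 2 and 20 µM, treating peak abundances as relative. Add mass photometry near 100 nM in your Tris buffer, remembering that it may not see your monomer. Multi-angle light scattering is an alternative, but it averages anything the column fails to separate.

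Measure soon after dilution and again later. Populations that shift are equilibrating, and a monomer–dimer step can be fitted with Kd = [monomer]²/[dimer]. A mixture that never shifts is probably covalently or kinetically trapped.

Two extras are optional. With small-angle X-ray scattering, fit the entire curve to mixtures that include assemblies outside the database, because its average mass could falsely confirm your column. With AlphaFold Multimer, try several copy numbers and examine models above ipTM 0.85 for clashes and incomplete symmetry, using them only as suggestions.

Finally, compare methods at similar concentrations and report every species with its variant, buffer, concentration and redox state. Without those measurements, publish 118 kDa as apparent and the stoichiometry as provisional.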